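Colony counting is meant to tell us how many yeast cells survive a stress. Yet Candida mutants unable to make trehalose die in the saline used to dilute them, probably from osmotic shock. The count then includes deaths that the experimenter caused on the way to the plate.

Ribosome-stalling drugs are meant to hold molecular partners together for detection. A harsh dose can instead reduce the signal between a regulatory protein and ribosomes, probably because the cell stops initiating translation. The mechanisms differ, but in each case getting the sample ready alters what we wanted to observe.

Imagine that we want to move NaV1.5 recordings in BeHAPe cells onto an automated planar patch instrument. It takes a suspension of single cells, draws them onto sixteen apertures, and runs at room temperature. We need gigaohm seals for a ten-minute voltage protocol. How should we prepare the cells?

Making that suspension is our version of the dilution or the drug, an intervention on live cells just before the readout. In manual patching, fresh medium and shear make BeHAPe cells bleb and resist sealing. We should suspect the same on a chip, where we might blame the instrument.

For manual work, the partial remedy is to lift with Versene the day before, keep cells in conditioned medium, disperse them through a 10 µm mesh with little pipetting, and use them within about 30 minutes in bath solution. It rests on one laboratory's experience.

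Our instrument needs suspended cells, so overnight recovery on a dish doesn't transfer. Borrow the rest as a pilot. Collect and filter medium from a culture kept a week past confluence, use it with Versene and the mesh, and add recording solution last. Compare blebs and seals against a portion triturated in fresh medium. If the remedy carries over, the gently treated cells should look smoother and seal more often.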